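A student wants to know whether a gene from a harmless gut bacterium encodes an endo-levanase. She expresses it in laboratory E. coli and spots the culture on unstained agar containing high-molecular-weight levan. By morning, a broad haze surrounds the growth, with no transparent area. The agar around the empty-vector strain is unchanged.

Does the lack of clearing show inactivity?

No. Partial cleavage can cloud levan agar, so hazy and clear zones both count as candidate positives.

What should she do next?

She should melt plugs from the haze, its border, distant agar and the control at 100°C, then compare them with sugar standards by thin-layer chromatography. An oligosaccharide ladder found only in and around the haze supports endo-cleavage.

Why is the haze insufficient by itself?

It does not identify any product, and the evidence linking haze to cleavage covers just one enzyme and one levan.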